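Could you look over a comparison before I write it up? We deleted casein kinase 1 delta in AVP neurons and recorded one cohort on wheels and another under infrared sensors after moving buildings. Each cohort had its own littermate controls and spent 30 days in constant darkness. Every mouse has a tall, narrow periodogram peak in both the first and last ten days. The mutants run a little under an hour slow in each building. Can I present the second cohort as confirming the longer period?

Yes, you can. Switching assays is a concern when the rhythm is barely holding together. Animals without Bmal1 in AVP neurons, for instance, tend to stay faintly rhythmic under motion sensors, while their wheel running mostly loses its rhythm in the second or third week of darkness. Not every group sees that, so it is worth checking the end of one's own records. You have already done so, and all your mice have strong peaks in the last ten days. With rhythms that robust, a period change is expected to carry over between assays.

My plan would be the ordinary one. Estimate each mouse's period by chi-square periodogram over the same span of days. Within each cohort, subtract the control mean from the mutant mean and give a confidence interval. Show the two effects side by side with representative actograms, labeled by recording device. If you want a combined estimate, fit period against genotype with cohort as a blocking factor. You have no reason to repeat either recording or extend the time in darkness.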